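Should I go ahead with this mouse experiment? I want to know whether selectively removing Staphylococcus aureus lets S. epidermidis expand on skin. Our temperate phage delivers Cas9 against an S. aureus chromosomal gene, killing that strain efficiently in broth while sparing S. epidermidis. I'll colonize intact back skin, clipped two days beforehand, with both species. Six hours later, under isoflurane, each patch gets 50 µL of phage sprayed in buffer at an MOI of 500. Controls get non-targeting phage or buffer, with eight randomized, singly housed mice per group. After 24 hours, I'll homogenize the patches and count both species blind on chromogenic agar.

An MOI of 500 is a large excess in broth, where phage diffuse freely and meet growing cells. On skin, 50 µL spread over a few square centimeters makes a film only 0.1 to 0.2 mm deep, which on a warm mouse will probably dry within minutes to tens of minutes. A phage diffuses only about a tenth of a millimeter in that time. Some will reach exposed bacteria, but cells in crevices and follicles may escape, and the surplus phage cannot move once the water is gone.

Delivery is also only the first step. The bacterium must transcribe and translate Cas9 and make its guide before anything is cut. After six hours on dry, nutrient-poor, intact skin, S. aureus is likely to be far less active than in broth, so expression may take much longer than the surface stays wet. Water and bacterial activity are more likely to be limiting than phage number, and raising the dose would supply neither.

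Other concerns are well covered. Two days allow minor clipping irritation to settle, anesthesia prevents grooming during application, single housing stops exchange between mice, and non-targeting phage controls for effects of the particle itself. Counting both species would reveal failed killing, but only after you had used 24 mice without testing whether S. epidermidis expands when its competitor disappears.

Hold the full experiment for a small pilot with the phage in a hydrogel that keeps the patch moist for hours. Compare targeting and non-targeting phage in the same gel on about three co-colonized mice each, washing free phage out of the cold homogenates before plating so that killing after rehydration is not mistaken for killing on skin. If S. aureus falls at least tenfold, run the full design with that gel in every group, since moisture itself can alter growth. If it does not, work on delivery before committing more animals.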